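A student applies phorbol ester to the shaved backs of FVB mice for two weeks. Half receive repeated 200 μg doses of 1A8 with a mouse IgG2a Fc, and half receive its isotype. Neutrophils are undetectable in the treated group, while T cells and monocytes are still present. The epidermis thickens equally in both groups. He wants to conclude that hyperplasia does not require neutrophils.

The mouse IgG2a Fc is the telling detail, because this version of 1A8 can abolish neutrophils while driving monocytes up in blood and inflamed skin.

**Why is "still present" an inadequate finding?**

It overlooks an increase. Surplus monocytes might maintain hyperplasia that neutrophils would otherwise support. Such compensation is unproven, and the typical rise is unknown, so he needs numbers from his own strain.

**What should he measure?**

He needs absolute neutrophil and monocyte counts, since depletion inflates the remaining percentages. He should sample blood at baseline, 24 hours after doses and before redosing, plus a fixed skin area at termination. Bound antibody hides Ly6G, so gating should rely on CD11b, Ly6C, Siglec-F and, in blood, CD115. Each count becomes a ratio to inflamed isotype controls, with a confidence interval.

**What follows if monocytes have increased?**

He should withhold his conclusion and repeat with another regimen, such as the less efficient rat 1A8 with its own isotype, confirming that monocytes stay level and skin neutrophils fall substantially. Equal thickening again would support him. Reduced thickening would suggest that monocytes had compensated.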